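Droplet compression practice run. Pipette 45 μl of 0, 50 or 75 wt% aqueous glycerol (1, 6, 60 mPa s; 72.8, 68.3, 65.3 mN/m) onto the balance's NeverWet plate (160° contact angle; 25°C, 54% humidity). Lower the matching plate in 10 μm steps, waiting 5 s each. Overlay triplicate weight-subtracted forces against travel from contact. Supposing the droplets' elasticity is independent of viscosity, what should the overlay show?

Your droplets have a radius of about 2.2 mm, and even the most viscous settles well within 5 s, so you are measuring static capillary force.

Glycerol does change more than viscosity. Surface tension falls by up to 10% and density rises by about 19%, taking the Bond number from roughly 0.65 to 0.87. The heaviest droplet therefore starts a few percent shorter. Measuring travel from each droplet's own contact removes that offset, and subtracting weight removes the extra load. The remaining shape effect is too small to separate the curves substantially.

Evaporation also differs, since 75% glycerol is near equilibrium with your air while water dries. Each millimetre takes about eight minutes, during which water loses roughly 1–2 mg. Lost weight and height could lower its apparent force by a few tens of micronewtons out of a few hundred. That could cancel its surface tension advantage, so reweigh afterwards, but it won't change the overall picture.

Expect three nearly overlapping curves that rise from zero and steepen with compression, agreeing to roughly 10% despite the sixtyfold viscosity range. Don't interpret their exact order, which will reflect surface tension and drying.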